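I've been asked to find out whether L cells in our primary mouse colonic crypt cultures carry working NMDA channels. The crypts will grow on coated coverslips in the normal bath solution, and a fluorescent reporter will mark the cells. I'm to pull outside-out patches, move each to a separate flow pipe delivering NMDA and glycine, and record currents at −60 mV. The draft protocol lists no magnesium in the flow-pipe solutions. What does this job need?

Primary crypts and zero magnesium make me pause, because established adherent crypts can come off their coating rapidly in Mg²⁺-free buffer. That would matter if I needed a well of them to stay attached through a secretion assay in that solution.

Here, though, I am recording from an excised patch. Once pulled, the membrane is held by its seal to the glass, and attachment to the matrix plays no part in the measurement. An attachment pilot would tell me nothing useful about these recordings. Adding magnesium as a precaution would actually hurt, since at −60 mV it would block much of the current I am looking for.

So I'll obtain each patch in the normal bath, bring it to the pipe, and record a baseline in Mg²⁺-free solution. Then I'll apply NMDA with glycine, wash, and repeat with an NMDA antagonist to identify any openings. I'll sample several cells, as a small patch can miss sparse channels. The flow-pipe solutions stay magnesium-free, as drafted.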